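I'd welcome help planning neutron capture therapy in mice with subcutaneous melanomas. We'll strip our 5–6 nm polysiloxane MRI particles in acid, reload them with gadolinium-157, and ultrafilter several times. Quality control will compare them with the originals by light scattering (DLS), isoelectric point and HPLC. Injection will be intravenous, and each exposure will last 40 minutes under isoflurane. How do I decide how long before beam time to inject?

Although you end with the same element, you are reprocessing a population that straddles a biological size cutoff. Trimming one end of such a population can change its removal rate far more than its apparent average size.

Your acid and filtration steps probably cost you the smallest particles, those that pass most easily through the kidney's 6–8 nm barrier. The enriched material may therefore circulate longer than your MRI experience suggests. Going by that experience could put neutron captures in normal vessels and skin, and make the therapy seem inherently harsh.

Treat it as a new agent even if quality control matches perfectly, because those assays don't demonstrate equivalent clearance. Size it alongside the original by Taylor dispersion analysis with ICP-MS detection, as DLS is unreliable for differences of 1–2 nm. Next, give each at the treatment dose and sample at least three mice at your usual imaging time, 1, 4 and 24 hours, and 7 days. Measure gadolinium in blood, tumor, kidney, liver, spleen and tissues in the beam. Choose a delay after which blood and skin have cleared and tumor levels stay high for the full 40 minutes.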